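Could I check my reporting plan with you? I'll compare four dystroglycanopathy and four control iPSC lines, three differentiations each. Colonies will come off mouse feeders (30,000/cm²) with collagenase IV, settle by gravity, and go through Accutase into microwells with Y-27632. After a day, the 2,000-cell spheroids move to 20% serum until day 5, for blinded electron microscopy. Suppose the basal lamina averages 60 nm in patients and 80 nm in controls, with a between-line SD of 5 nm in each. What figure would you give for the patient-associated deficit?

The arithmetic gives 80 minus 60, or 20 nm, so the question is whether anything in the preparation would make that difference misleading.

One possibility is feeder carryover. Mouse fibroblasts make matrix proteins and have normal dystroglycan, so they might partly rescue patient spheroids. However, collagenase lifts colonies preferentially, and gravity settling leaves most loose fibroblasts in the discarded supernatant. The few remaining are presumably mitotically inactivated and enter both groups alike. Substantial rescue would also require them to correct a defect in the human cells' own laminin receptor, which extra matrix is unlikely to do when both groups already make their own. Carryover gives little reason to adjust the figure.

A second possibility is section geometry, since an oblique cut makes a basal lamina look thicker. A 20° tilt adds roughly 6%, and a similar tilt in both groups would inflate the difference by only about 1 nm while leaving the ratio unchanged. Creating the whole gap would require control sections to be cut systematically at about 40° while patient sections were perpendicular. That is implausible in similarly prepared spheroids, particularly if measurements are taken where the adjacent plasma membrane is sharply resolved.

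The uncertainty comes from the four lines per group, with the three differentiations averaged within each line. Taking 5 nm as the SD of those line means, the standard error of the difference is 5 × √(1/4 + 1/4), or 3.5 nm. With six degrees of freedom, the t multiplier is 2.45, giving a margin of about 8.7 nm.

The figure to report is a patient-associated deficit of 20 nm (95% confidence interval about 11 to 29 nm), meaning that the basal lamina of day 5 spheroids is 25% thinner than in controls.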